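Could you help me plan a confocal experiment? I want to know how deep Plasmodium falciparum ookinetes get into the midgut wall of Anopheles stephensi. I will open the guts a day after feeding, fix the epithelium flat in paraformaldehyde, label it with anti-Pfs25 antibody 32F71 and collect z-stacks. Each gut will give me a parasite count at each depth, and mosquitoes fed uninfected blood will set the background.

An empty stack can come from a heavily invaded gut, because 32F71 misses ookinetes in paraformaldehyde-fixed sheets. The evidence covers just one protocol and the cause is unknown, so test your own confocal procedure. Your background guts will be blank whether it works or not. Alongside them, process a known susceptible, infected cohort at 24–32 hours, saving some mosquitoes for day 10 oocyst counts. Blank stacks with plentiful oocysts mean failed detection; if both are negative, feed again. Until you see labelled ookinetes inside the epithelium, take their positions from Giemsa-stained serial sections.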